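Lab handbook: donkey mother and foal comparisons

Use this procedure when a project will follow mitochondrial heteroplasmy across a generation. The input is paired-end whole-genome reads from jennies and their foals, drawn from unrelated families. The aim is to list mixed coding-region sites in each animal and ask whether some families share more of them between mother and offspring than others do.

1. Make a provisional alignment to NC_001788. Remove duplicates and quality-failed reads, keeping properly paired primary alignments above mapping quality 30, to limit unreliable evidence.
2. Call consensuses with minimum base quality 20 and depth 5, and place the families on a coding-region tree. A foal shares its mother's clade, but unrelated families can belong to either of two deep clades.
3. Realign Clade A families to MK982180 with the same settings, leaving Clade B on NC_001788. This is the essential step, because donkey reads give far more mixed sites on the other clade's reference than on their own. Pairing offers no protection, since mother and foal face the same mismatch and any false sites they share would look inherited.
4. Postpone sample exclusions until after realignment, so that sound families are not rejected for their ancestry.
5. List sites with a minor-base frequency of at least 0.15 from the clade-matched alignments, and calculate sharing between each mother and foal from those lists.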